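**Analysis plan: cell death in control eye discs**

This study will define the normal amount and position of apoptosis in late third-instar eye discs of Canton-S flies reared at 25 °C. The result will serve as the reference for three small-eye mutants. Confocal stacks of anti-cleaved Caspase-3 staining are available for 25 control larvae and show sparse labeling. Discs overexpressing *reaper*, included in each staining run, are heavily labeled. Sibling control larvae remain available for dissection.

**Marker check.** We will not classify baseline apoptosis as low until we have anti-cleaved Dcp-1 data. Caspase-3 may underdetect normal death even when it labels forced death strongly, so the *reaper* discs verify only the staining procedure. Because experience with Dcp-1 is inconsistent across laboratories, we will assess it in our own controls without presuming an outcome.

**Samples.** Separate sibling groups will receive the two rabbit antibodies in parallel, with Dcp-1 (Cell Signaling, Asp216) initially at 1:200. Phalloidin will identify the furrow, and we will inspect its anterior edge for a band.

**Primary measure.** The index will be Dcp-1-positive pixels divided by total pixels in the eye field anterior to the furrow, on maximum projections. Restricting the region avoids diluting local signal. Threshold and imaging settings will remain constant.

**Specificity.** Any baseline signal will be tested by joint knockdown of *reaper*, *hid* and *grim* under *optix*-GAL4, which should bring the index close to zero.

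**Reporting.** We will state marker, location and index. Two nearly blank stains will be recorded as little detectable apoptosis under these conditions, with no claim that death is absent.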